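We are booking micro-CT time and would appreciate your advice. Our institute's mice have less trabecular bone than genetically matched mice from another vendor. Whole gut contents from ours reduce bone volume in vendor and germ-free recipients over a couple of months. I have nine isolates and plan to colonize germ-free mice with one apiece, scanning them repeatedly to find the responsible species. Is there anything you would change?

I would save the germ-free mice for follow-up. Your transplant included every bacterial partner a driver might require. Alone, that driver may do nothing, and vendor mice could be missing its partners as well.

Instead, use institute mice in which an antibiotic has eliminated the bone deficit. Choose a drug that, by sequencing, depletes your candidates without clearing everything else. Because bone changes slowly, establish that the deficit stays away for the whole scanning period after dosing ends. If you cannot achieve this, test pools and leave-one-out combinations in vendor mice, and regard negative single strains as undecided.

Once the drug is withdrawn, gavage one isolate per group on eight consecutive days. Scan two saline groups from your colony on the same schedule, one untreated and one antibiotic-only. At the final scan, calculate (isolate − antibiotic-only) / (untreated − antibiotic-only) from bone volume. Values near one indicate that the deficit has fully returned.

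This strategy rests on work with one unrelated trait, so confirm your positives independently. If one later fails in germ-free mice, suspect dependence on context and keep it as a hit.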